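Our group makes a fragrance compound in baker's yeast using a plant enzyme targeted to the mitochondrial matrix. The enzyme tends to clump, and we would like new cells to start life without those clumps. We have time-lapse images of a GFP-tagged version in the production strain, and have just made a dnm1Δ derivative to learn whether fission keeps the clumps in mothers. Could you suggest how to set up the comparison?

Take your derivative one step further by deleting FZO1, and compare that strain with the original producer. With only DNM1 gone, mitochondria fuse into nets that gather aggregates, so losing fission can look harmless or even useful. The double mutant keeps tubules. Also build dnm1Δ mgm1Δ, whose matrix is probably discontinuous, to examine leftover clustering through the matrix. Slower merging and more buds with clumps would implicate fission and fusion jointly. This approach rests on a single model protein, so check by imaging whether your enzyme also collects in nets.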